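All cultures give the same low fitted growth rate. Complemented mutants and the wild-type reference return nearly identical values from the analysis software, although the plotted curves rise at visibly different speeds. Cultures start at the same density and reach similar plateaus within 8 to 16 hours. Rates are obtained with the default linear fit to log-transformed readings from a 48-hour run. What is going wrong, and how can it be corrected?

The software is almost certainly fitting the whole 48 hours, most of which is stationary phase. Because the cultures start and finish at similar densities, the fits give similarly shallow slopes.

Refit the existing data using only exponential growth. Subtract the medium blank, plot ln(OD) against time, and select the straight section, often around OD 0.02 to 0.2. Use the same density range for all cultures, with at least five points each. Alternatively, take the steepest slope from a sliding window, excluding noisy readings near the blank.

Overlay the fits on the curves and check one by hand: doubling time should equal 0.693 divided by the rate. If the software uses log10, multiply its slope by 2.303.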